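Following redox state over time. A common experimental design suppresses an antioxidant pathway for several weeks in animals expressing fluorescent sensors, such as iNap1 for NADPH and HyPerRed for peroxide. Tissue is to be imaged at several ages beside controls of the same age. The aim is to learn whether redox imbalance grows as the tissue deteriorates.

Confirm that each sensor is visible and responsive in every genotype at every age you intend to compare. Age matching accounts only for fading that the groups share. In older fly neurons with pentose phosphate pathway knockdown, anecdotal evidence suggests that both sensors go dark while controls fade less. Stressed cells could therefore seem to contain less peroxide. The loss is not established for other tissues, sensors or stresses, so these need their own pilots.

Begin at the latest planned age, imaging a few control, manipulated and sensorless samples without changing the settings. Oxidation should lower iNap1 excited at 405 nm and raise HyPerRed, so suspect failure when both dim. Next, apply an oxidant and reverse it to see whether each signal moves and returns.

Set aside animals for a late damage marker that needs no sensor, such as 4-hydroxynonenal staining for lipid oxidation. If control and manipulated samples both exceed background and respond, proceed with the full series. If they do not, report the failed samples as unmeasurable and schedule imaging earlier.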